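A peptide that barely stimulates T cells may seem to have a poor binding core. But trimming its leading flank to two residues can weaken a perfectly good one. The more distant residues help, possibly by steadying it on the MHC molecule that displays it.

Likewise, antibodies against one sugar site on HIV often escape capture by an isolated envelope subunit, and get assigned to other sites. They may prefer the assembled envelope, or the subunit may carry different sugars.

Both tests understate an interaction by removing its context.

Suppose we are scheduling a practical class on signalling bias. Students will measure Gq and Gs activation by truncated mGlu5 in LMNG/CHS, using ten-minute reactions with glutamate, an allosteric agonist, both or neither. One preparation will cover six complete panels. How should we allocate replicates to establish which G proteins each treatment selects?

This protein, too, is out of its usual setting. Responses needing that setting will fade in every replicate alike.

| Case | Missing context | Underestimated |
|---|---|---|
| Peptide | Native flank | Stimulation |
| Antibodies | Native envelope | Recognition of the site |
| mGlu5 | Lipid bilayer | Gs activation |

With both ligands, this receptor loses Gs activation in detergent but retains it in bicelles, for reasons still unproven. Six identical panels would make students confident that the ligands exclude Gs.

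Detergent can silence one coupling under one treatment while everything else works, so spend half the material on lipid. Run three panels as planned and three in 12% bicelles (DMPC:CHAPSO, 2.8:1). Use Dunnett's test against the ligand-free baseline within each environment. Have students report a restored response as an environment-dependent loss, reserving "ligand-directed selectivity" for losses that persist in lipid and cells.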